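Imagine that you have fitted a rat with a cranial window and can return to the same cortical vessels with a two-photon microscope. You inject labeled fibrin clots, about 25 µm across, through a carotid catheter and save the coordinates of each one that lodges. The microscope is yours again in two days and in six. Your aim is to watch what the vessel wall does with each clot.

Stay at the microscope on that first day. In a rat, clots this small can be gone from both the vessel and the surrounding tissue by tomorrow. Visits spaced days apart can work in mice, but here they could give you only pictures of an open vessel. Did the clot dissolve in place, move downstream, or cross the wall and then degrade? You would have no way to tell.

So take a stack immediately, then try 1, 3, 6 and 24 hours, adding frames when something changes. Treat your first animals as a pilot, because we know little about how this varies between preparations, and larger or lysis-resistant clots may last longer.

Include a small, known dose of plastic microspheres in another color. They verify delivery and give you a lasting reference. In the same volumes, count clots per sphere and divide by the starting value to estimate the fraction left, watching for clots that split.

Keep your day-six booking for the spheres. They persist long enough to show slow extravasation, although their timing cannot stand in for that of fibrin.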